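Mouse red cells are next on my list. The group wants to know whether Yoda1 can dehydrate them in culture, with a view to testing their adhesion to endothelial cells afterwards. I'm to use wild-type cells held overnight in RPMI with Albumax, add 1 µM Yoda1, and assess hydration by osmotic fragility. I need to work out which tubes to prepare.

A half-hour incubation is the natural first try, but it could mislead me. Human cells in RPMI/Albumax change calcium and shape within minutes, yet need about 6 hours to dehydrate detectably at this dose. I don't know whether mouse cells lag too, so I need a time course. Fresh human cells given 1 µM Yoda1 for 30 minutes in saline with 2 mM calcium will be my positive control. I'll measure mouse fragility at 30 minutes, 6 hours, 24 hours and whenever adhesion is tested, always beside matched DMSO.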